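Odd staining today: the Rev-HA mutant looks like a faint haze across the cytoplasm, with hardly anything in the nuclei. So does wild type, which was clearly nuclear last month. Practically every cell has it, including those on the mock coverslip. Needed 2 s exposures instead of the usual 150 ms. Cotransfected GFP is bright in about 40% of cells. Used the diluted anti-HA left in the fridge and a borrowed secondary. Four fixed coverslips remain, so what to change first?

Change to freshly diluted anti-HA, and use last month's secondary if you can. Haze on the mock at 2 s is background, and the GFP shows transfection worked, so HA detection has probably failed.

1. Check the borrowed secondary's label first. It must match the primary's species and isotype, and your filters.
2. Stain one wild-type coverslip, plus a mock if available, with fresh primary at last month's dilution and a proven secondary. Remember to permeabilize, using 0.2% Triton for 10 minutes.
3. Image at 150 ms. If nuclear signal returns in GFP-positive cells, stain the rest.

If it stays blank, save the remaining coverslips and check expression by HA western on a fresh transfection, ideally with another antibody stock. Today's staining says nothing yet about the mutant's localization.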